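Can something look vigorous while it fails? In ageing mutant flies that fly badly, nerve branches on the flight muscles often keep growing as their synapses decay. The usual stain shows membrane, whether or not that membrane carries sound connections.

Or take stem cells frozen in gels. A day after thawing they can look thoroughly alive, then secrete less, stall and die, probably from cooling too fast. Both inspections stop short of the demanding part of the job.

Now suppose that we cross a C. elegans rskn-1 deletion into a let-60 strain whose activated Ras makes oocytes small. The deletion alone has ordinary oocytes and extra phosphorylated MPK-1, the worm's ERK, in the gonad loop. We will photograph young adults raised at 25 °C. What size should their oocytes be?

Again, our evidence stops short of the job. Phosphorylation is our long nerve or living cell, and regulating oocyte growth is the work still undone. Trust the stain and you overrate the signal, predicting tinier oocytes.

Expect larger ones than with activated Ras alone. No analogy gives you that reversal, which is known from one allele: rskn-1 loss suppresses activated Ras and enhances weak mpk-1. Loop staining doesn't establish a gain of function, and Ras-driven small oocytes are tied to precocious activation in early pachytene. So score regions separately, and test both backgrounds at 20 and 25 °C. For lip-1, where labs dispute even the direction, measure your own region and output.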